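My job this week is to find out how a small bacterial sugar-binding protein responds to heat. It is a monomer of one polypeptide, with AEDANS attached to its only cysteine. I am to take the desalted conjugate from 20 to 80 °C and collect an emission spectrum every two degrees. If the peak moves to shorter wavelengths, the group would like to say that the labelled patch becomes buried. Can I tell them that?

When would I distrust that reading? The case I remember is AEDANS on the myosin essential light chain, which emits about 5 nm bluer free than it does on the head. A blue step on heating those heads could mean either that the dye is buried or that the light chain has left. That ambiguity needs a labelled subunit with a partner to separate from.

My protein is a single chain and a monomer. It has no partner to lose, so there is no free subunit to prepare and no bound state to compare it with. The ordinary reasoning applies, which is that AEDANS emits at shorter wavelengths in less polar surroundings.

I'll run the ramp as requested, subtract buffer blanks and plot the emission maximum against temperature. A second sample will tell me how well the curve repeats. If it shows a blue step, I'll give the group its midpoint and describe it as burial of the dye in a less polar environment.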